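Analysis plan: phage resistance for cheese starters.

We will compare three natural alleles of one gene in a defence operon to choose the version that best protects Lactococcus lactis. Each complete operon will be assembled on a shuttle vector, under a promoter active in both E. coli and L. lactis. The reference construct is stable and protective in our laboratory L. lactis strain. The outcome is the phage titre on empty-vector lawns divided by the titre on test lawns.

We will analyse clones obtained by transforming assemblies directly into that L. lactis strain, accepting fewer transformants. The customary passage through E. coli could select inactivated operons, making a good allele appear useless. Only clones verified across the whole plasmid will enter the ranking. Repeated, differing defects will prompt a review of the host before further screening, and will not count as poor protection. Because evidence for host intolerance is thin and may not extend to this operon, we will assemble the reference in parallel and check that it returns intact and active.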